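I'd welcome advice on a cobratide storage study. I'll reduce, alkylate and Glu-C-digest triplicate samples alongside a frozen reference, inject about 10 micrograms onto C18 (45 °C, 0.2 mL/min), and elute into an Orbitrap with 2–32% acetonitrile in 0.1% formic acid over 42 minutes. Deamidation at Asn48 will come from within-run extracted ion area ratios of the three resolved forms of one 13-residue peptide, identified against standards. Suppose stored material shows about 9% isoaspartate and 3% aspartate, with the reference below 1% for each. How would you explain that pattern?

Let's first compare deamidation during storage with deamidation during preparation. Asn48 is followed by glycine, so once the peptide is unfolded it can react appreciably during a warm, mildly alkaline digest. But our reference goes through the same steps and stays below 1% for each product, against 12% combined in stored material. Preparation can explain only a small part, and less than an hour on an acidic column adds very little.

Next we check loading. Ten micrograms of a 7 kDa protein is roughly 1.4 nmol, giving about 30 µM in a 50 µL peak. That could compress the main peak's electrospray response and inflate the minor percentages somewhat, which a tenfold dilution would reveal. It could not create the difference from an equally loaded reference. The three forms are resolved and matched to standards, so the parent's isotope peaks should not be mistaken for products.

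We are therefore seeing real storage deamidation of roughly 10–12% at Asn48. The glycine backbone nitrogen attacks the asparagine side chain, releasing ammonia and forming a succinimide. This ring hydrolyses at either carbonyl, typically giving isoaspartate and aspartate at about 3:1, just as in our 9% and 3%.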